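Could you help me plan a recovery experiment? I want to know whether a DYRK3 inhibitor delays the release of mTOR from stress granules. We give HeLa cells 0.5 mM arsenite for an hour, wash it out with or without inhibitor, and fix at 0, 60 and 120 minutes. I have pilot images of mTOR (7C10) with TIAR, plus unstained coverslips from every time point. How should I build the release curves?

Stain your spare coverslips before fitting anything. 7C10 reveals lysosomal mTOR and can miss the granule pool, so your curves could be flat whatever the inhibitor does.

For every treatment and time, stain one coverslip with Santa Cruz sc-1549-R and TIAR, and its twin with 7C10 and LAMP1, since both mTOR antibodies are rabbit. Plot release as sc-1549-R intensity in remaining granules divided by that in neighboring cytoplasm. Give lysosomal 7C10 enrichment its own graph. Cross-reactivity has not been fully excluded, so confirm that mTOR siRNA removes the granule signal.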